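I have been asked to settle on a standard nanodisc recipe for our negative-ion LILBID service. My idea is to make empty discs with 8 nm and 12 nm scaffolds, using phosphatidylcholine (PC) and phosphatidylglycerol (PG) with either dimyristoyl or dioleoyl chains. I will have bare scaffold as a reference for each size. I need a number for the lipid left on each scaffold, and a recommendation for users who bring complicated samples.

I should recommend dimyristoyl PG for crowded spectra, provided users confirm their protein's activity and oligomeric state in it. Ranking by charge would mislead me, since PG leaves no more lipid than PC with matching chains. On the larger discs, widths should give about 20 per scaffold for both dioleoyl lipids and much the same for dimyristoyl PC, but around half that for dimyristoyl PG. The smaller discs lose a few more of either dimyristoyl lipid.

If longer or less saturated chains are what keeps PG attached, as seems likely, that would explain why the dioleoyl version offers no gain. I must write the full lipid name on the recipe.

I will check homogeneity by size exclusion, then use 30–50 µM discs in 50 mM ammonium acetate, pH 6.8. Once the laser gives scaffold monomers with resolved adducts, its energy stays fixed. My estimate is the monomer's full width at half maximum minus the bare scaffold's, both in daltons, divided by lipid mass. That measures spread, so I will record centroid shifts for means.

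Dimyristoyl PG becomes the default, with PC kept for proteins that need it or already resolve.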